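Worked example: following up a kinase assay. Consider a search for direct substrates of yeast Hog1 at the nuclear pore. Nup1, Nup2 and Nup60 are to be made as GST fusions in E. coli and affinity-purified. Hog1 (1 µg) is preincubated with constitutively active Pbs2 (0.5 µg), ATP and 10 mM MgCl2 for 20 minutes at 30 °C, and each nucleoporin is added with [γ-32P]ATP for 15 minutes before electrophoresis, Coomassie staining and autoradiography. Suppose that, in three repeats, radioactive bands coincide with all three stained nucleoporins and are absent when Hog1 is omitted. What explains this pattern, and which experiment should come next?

Pbs2 activates Hog1 by phosphorylating its activation loop. Hog1 then transfers the labelled phosphate of ATP to accessible serines and threonines, mainly those followed by proline. Because the substrates come from bacteria, no other yeast kinase accompanies them, and the reaction lacking Hog1 shows that neither Pbs2 nor a bacterial contaminant labels them by itself.

The pattern therefore means that Hog1 directly phosphorylates all three nucleoporin fusions in vitro.

With three positives out of three, we might ask whether this much active kinase would label anything attached to GST. However, GST is compactly folded and generally a poor MAP kinase substrate, which is why it is a routine carrier in these assays. Nup1, Nup2 and Nup60 have long disordered regions containing serine-proline and threonine-proline motifs, so it is unsurprising that all three accept phosphate. The tag is an unlikely explanation, and a GST-only lane can accompany the next gel. As with any purified reaction, the result identifies candidates whose use in the cell remains to be tested.

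The next experiment is thus to look in yeast. Treat wild-type and hog1Δ cells expressing tagged nucleoporins with 0.4 M NaCl for about 5 to 10 minutes, and compare them with untreated cells on Phos-tag immunoblots. A salt-induced shift that requires Hog1 and is removed by phosphatase would support physiological phosphorylation. The sites can then be mapped by mass spectrometry and mutated to alanine to test their function.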